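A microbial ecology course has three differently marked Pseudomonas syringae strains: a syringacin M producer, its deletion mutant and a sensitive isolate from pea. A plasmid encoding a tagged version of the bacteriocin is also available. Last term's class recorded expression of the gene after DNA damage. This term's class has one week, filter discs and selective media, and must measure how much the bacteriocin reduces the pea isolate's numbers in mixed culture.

Competitor counts reflect only the bacteriocin that gets out of the producing cells, however strongly its gene is expressed.

Question 1. Should the class build its assay around last term's inducer?

Answer. No. Mitomycin C boosts transcription, but neither it nor UV can be relied on to produce suppression. With no known dedicated lysis gene, the protein probably stays trapped. Drying is a weak inducer, yet it releases the protein, and the competitor falls behind during subsequent regrowth.

Question 2. What procedure should the class follow?

Answer. Wash overnight cultures and set each to OD600 0.01. Combine the pea isolate 1:1 with the producer and, separately, with the mutant. Pipette 5 µL onto 6 mm discs lying on King's B overlaid with 0.5% agar containing 1 mM CaCl₂. Allow 16 hours at 28°C.

Next comes the decisive step. Put the discs in an empty, uncovered dish, and seal it in a container holding saturated MgCl₂, which gives about 33% relative humidity. Leave it for 4 hours at room temperature, keeping some discs of both mixtures undried.

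Lay the discs on new calcium overlays without rinsing, and incubate at 28°C until 48 hours after spotting. Resuspend the cells and count both strains selectively. Harvest extra discs immediately before and after drying as well.

Question 3. How should the counts be interpreted?

Answer. Within each treatment, compute log10(pea isolate CFU with mutant / pea isolate CFU with producer). This separates bacteriocin action from death by desiccation. Expect roughly zero without drying and a positive value after drying and recovery.

Drying should leave about one producer in a hundred alive, and producer and mutant should recover equally. Adjust the drying time if survival is very different. Because the evidence is limited to one strain pair, success is not assured. If suppression is missing, test release directly by immunoblotting cell-free washes from dried and undried discs carrying the tagged producer.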